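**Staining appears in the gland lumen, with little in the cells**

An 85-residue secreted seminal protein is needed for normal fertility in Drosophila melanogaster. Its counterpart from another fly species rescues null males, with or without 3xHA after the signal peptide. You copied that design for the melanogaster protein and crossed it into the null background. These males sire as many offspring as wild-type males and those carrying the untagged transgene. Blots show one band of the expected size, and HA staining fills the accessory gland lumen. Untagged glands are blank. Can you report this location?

**Assessment.** Yes. A borrowed tagging design causes trouble when the only evidence for it comes from the other species. Two small orthologs can replace each other genetically while the same insertion spares one and inactivates the other. An inactive fusion may even reach the right compartment, so a clean band and convincing staining would not settle the matter.

Here, however, the tagged melanogaster protein itself restores fertility to null males as well as the untagged version does. The exact combination of protein, tag and position that you are imaging has passed the functional test. Nothing rests on the other fly's protein, and you have no need to redesign the construct or image a surrogate.

**Action.** Proceed with ordinary localization.

1. Stain glands from several males of matched age and mating history.
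2. Image tagged and untagged glands at identical settings, using a counterstain to outline the cells.
3. Report the luminal signal together with the blot and fertility data.

Weak cellular staining is expected for a protein that is efficiently exported and stored in the lumen.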